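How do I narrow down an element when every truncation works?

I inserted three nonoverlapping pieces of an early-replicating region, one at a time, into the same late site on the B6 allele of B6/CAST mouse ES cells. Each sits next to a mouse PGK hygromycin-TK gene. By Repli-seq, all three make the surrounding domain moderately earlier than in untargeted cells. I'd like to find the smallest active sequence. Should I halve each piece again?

Trimming further and comparing with untargeted cells is the standard move, but it scores the fragment and marker together. All your constructs share mouse PGK, which can produce a partial advance unaided.

Switch to sequence-confirmed human PGK before cutting anything smaller. It rarely affects timing as long as it makes a short, terminated transcript and doesn't run into a long gene. Retest your three pieces alongside an otherwise identical empty cassette at that site.

For biological replicates of each line, calculate allelic log2(early/late) in 50-kb windows. Your effect is B6 minus CAST, after subtracting B6 minus CAST in untargeted cells. Assess it window by window and over the whole domain.

The empty cassette must fall within replicate noise, or it needs excising or redesigning. Evidence for the mouse versus human difference is narrow, so verify this locally, with multi-fraction Repli-seq if the site is very late. Check allele-resolved nascent RNA for readthrough in every line, too. Any piece that increases transcription needs retesting without the marker. Then subdivide whichever pieces still work.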